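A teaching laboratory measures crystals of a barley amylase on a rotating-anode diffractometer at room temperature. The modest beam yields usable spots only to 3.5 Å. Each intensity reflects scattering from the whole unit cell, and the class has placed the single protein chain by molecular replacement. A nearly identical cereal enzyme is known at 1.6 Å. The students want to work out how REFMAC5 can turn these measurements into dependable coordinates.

Few reflections leave coordinates underdetermined, so refinement minimises w × (X-ray misfit) + (restraint penalties). Homologue restraints supply missing distances, whereas jelly-body restraints resist changes to current distances. Hence pull first, with 40 cycles of ProSMART homologue restraints, and relax afterwards, with 20 of jelly-body alone at sigma 0.01. Leave w automatic, because resolution does not predict its optimum.

Counting parameters suggests that riding hydrogens are harmless, yet here they usually cost around half a point of R free. Use MAKE HYDROGEN NO. That rule is empirical, and toggling the keyword tests it.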